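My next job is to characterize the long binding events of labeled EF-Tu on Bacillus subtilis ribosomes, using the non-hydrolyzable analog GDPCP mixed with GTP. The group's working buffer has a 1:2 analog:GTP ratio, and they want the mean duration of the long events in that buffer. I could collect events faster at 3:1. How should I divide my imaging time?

Most people would collect everything at 3:1 and carry the lifetime over, assuming that extra analog only supplies more events. With GDPNP and E. coli EF-G, though, it can also make stalls several times longer, perhaps because escape involves swapping analog for GTP. I can't assume the same for EF-Tu and GDPCP, but I need to check.

I'll image both ratios at equal total nucleotide, fit their slow lifetimes separately, and note both concentrations with each. I'll pool only if one lifetime fits both well and is far shorter than the bleaching lifetime. Otherwise the group gets the 1:2 value.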